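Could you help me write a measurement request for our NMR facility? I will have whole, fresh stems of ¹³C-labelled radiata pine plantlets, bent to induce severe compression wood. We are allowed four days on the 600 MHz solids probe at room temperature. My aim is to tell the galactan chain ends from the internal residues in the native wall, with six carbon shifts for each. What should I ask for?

Ask for two samples to be measured identically, one of compression wood and one of opposite wood from the same stems. Subtracting their spin diffusion slices will supply both sets of shifts, whereas the customary INADEQUATE experiment leaves around four carbons per residue undistinguished in this material.

Specify 2D ¹³C–¹³C proton-driven spin diffusion with cross polarisation. The operator should spin at 12 kHz and set 30 ms for mixing, 1 ms for the ramped contact, 2 s for recycling and about 7 ms for indirect acquisition. Both datasets need 50 Hz exponential broadening on the direct axis and a squared sine bell on the indirect axis.

Your chain ends are in the slice at 69.5 ppm, and your internal residues are at 78.5 ppm. For each, use difference = compression − k × opposite. Set k initially from cellulose C4 at 89 ppm, then try neighbouring values. The intensities cannot give a ratio of ends to internal residues. Report just the shifts, taken from full galactose patterns that persist across those values.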